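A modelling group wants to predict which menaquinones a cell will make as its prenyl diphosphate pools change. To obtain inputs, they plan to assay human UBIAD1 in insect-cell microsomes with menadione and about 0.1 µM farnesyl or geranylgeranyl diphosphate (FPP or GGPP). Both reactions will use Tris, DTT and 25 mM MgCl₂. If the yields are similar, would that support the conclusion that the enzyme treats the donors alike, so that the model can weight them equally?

It would not, and the reason follows from what a yield contains.

1. At fixed protein, substrate, pH and time, write the yield from donor d as Y(d, m) = Y(d, 0) × f(d, m). Here m is added magnesium, and f is the factor by which it changes the yield.

2. Divide the FPP yield by the GGPP yield to obtain the apparent preference: R(m) = R(0) × f(FPP, m) / f(GGPP, m).

3. Using one buffer cancels the magnesium effect only if the two factors are equal. In these microsomes they move in opposite directions. Supplements up to 30 mM increase the FPP product but decrease menaquinone-4 from 100 nM GGPP.

4. It follows that R(25 mM) exceeds R(0). Equal yields could conceal a preference for GGPP at lower magnesium, and the model would inherit a weighting set by the buffer.

5. A single concentration cannot separate these terms, so measure both donors at 0, 0.1, 1, 10 and 30 mM added MgCl₂. Divide each yield by its unsupplemented value, where measurable, to obtain f. That reference is not necessarily metal-free, as microsomes can carry magnesium with them.

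6. Where f departs from one, repeat with NaCl at three times the MgCl₂ concentration to match ionic strength. A comparable shift shows that the response is not peculiar to magnesium.

7. Obtain these factors in the actual preparation, because results are mixed across labs. For purified, yeast-expressed UBIAD1 at 10 µM GGPP, magnesium stimulates activity and the preferred pH is lower. Compare pH 7.0 with 8.5, and measure again before transferring the factors to mammalian membranes or larger donor pools.

8. Calculate R in a common buffer and with each donor at its optimum, attaching the magnesium concentrations to each value.

The group should replace the single weighting with the two measured curves, and keep only those predictions that hold across the magnesium range they intend to model.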